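Read a deletion experiment hastily, and you'll conclude that the missing stretch did the missing job. Yet a large deletion can stop the protein E1A from repressing a promoter while leaving the responsible segment in place next door, possibly bent out of shape.

Now take Rev, a horse virus protein that exports RNA from the nucleus. A mutation used to stop its copies joining together also upsets its nuclear localisation, so even RNAs that tolerate poor joining go unexported. Both alterations break more than was intended, and inflate their target's importance.

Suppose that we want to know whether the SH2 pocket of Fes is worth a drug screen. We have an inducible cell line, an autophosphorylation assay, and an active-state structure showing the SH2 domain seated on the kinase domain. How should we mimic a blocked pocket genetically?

Any mutation will land in a domain with two jobs, and may spoil both. Phosphotyrosine binding is our target, as joining was for Rev, and the kinase contact is our neighbouring segment. Harm it, and we could launch a screen on an effect that no pocket blocker would reproduce.

Indeed, swapping the pocket arginine for methionine leaves this domain folded but perturbs its activating surface, even without ligand. How much activity that costs is unknown. So make several substitutions in ¹⁵N-labelled domains, and compare their ligand-free ¹H-¹⁵N HSQC spectra with wild type under identical conditions. Map shifted and missing peaks onto the interface, and choose a non-binder whose changes stay within the pocket.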